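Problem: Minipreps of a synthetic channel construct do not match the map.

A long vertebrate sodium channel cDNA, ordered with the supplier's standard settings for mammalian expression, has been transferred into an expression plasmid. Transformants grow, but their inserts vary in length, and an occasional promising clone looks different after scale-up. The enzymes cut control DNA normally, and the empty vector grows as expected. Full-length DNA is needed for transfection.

Likely cause: The insert is rearranging in E. coli. Standard codon optimization targets expression and can leave a gene unstable, so repeating the order may repeat the failure.

Stopgap: Screen additional colonies in a strain for unstable DNA at 30 °C while you redesign.

Remedy: If independent clones keep changing, resynthesize for maximum nucleotide divergence.

1. Obtain the native reference from uncloned cDNA PCR products.
2. Substitute the least similar synonymous codon throughout. Where choices tie, move away from the failed construct.
3. Eliminate new repeats, promoter-like motifs, extreme GC content and clustered rare codons.
4. Minimize identity, defined as matching bases over coding length, while preserving the protein exactly.
5. Disable the vendor's optimizer when ordering.

Verification: Confirm integrity after regrowth, digest and sequence all transfection stocks in full, and test function against mock-transfected cells.

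Limits: This remedy rests on qualitative experience with poison frog NaV1.4 and has no established identity threshold, so test it for your own gene. Do not use it to investigate native codon usage or RNA regulation.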